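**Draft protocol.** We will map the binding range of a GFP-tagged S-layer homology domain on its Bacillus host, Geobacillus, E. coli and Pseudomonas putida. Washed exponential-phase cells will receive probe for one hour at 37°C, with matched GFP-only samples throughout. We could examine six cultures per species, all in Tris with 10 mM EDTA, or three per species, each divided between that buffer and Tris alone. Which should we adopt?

**Comments.** The usual worry would be a sticky tag, but the GFP-only samples cover that. More important is that the first option partly dismantles a structure before asking what it carries. Exposed components are the first to go in such treatments, and are then recorded as naturally missing. Plant microscopists see a similar pattern when fixing and clearing a rice leaf dims its fluorescent reporter, possibly through inadequate fixation, so that positive cells go uncounted.

Here EDTA sheds lipopolysaccharide and disturbs S-layers, where some ligands probably sit. A domain of this kind can label untreated E. coli and Geobacillus yet leave both dark in EDTA. You could understate the range, and dark Gram-negatives would look convincing because they lack the familiar ligand. Adopt the second option, so that even expected non-binders are seen untreated.

1. Divide every culture, and add about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, with or without 10 mM EDTA.
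2. Incubate, wash twice and score only cells that are intact by phase contrast.
3. Check surprising positives with an arginine-to-alanine mutant of the binding motif, first confirming that it fails to label the host.
4. Include species labelled only without EDTA in the range, noting their binding as EDTA-sensitive.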